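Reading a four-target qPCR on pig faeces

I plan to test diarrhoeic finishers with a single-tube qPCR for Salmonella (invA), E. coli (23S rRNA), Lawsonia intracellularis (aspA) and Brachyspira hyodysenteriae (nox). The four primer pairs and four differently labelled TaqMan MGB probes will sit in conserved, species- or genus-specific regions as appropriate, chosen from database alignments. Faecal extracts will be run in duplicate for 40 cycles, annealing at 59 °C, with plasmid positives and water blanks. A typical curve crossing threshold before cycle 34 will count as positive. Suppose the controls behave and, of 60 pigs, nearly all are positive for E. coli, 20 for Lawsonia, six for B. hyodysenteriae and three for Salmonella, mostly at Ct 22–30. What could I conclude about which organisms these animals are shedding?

Your signal comes from probe cleavage, which requires two primers and a probe to match the same short stretch of DNA. If a target were absent, you would expect a flat channel or occasional late drift. Typical curves at Ct 22–30 with clean blanks are well clear of that, including the trace E. coli DNA that polymerase preparations can carry.

Could something else give those curves? The main candidates are relatives, particularly other Brachyspira species, which also carry nox. They would have to match all three oligonucleotides well, and MGB probes placed in species-specific regions make that unlikely. The 23S assay may also recognise Shigella and close Escherichia relatives, but these are unlikely to explain much of the signal in pigs. What matters more is that ordinary gut E. coli carries this target, so healthy finishers would also be nearly all positive.

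Could a signal be hidden? Faecal inhibitors or competition from E. coli could delay a weak target. Amplification of E. coli in nearly every extract argues against widespread severe inhibition, and at these Cts it has no overwhelming head start. You could still miss light or intermittent shedding, especially of Salmonella without enrichment. I would retest diluted extract from any pig negative in all four channels, but none of this undermines the positives.

You can reasonably conclude that about 33% of these pigs are shedding detectable L. intracellularis, 10% B. hyodysenteriae and 5% Salmonella, and that nearly all shed E. coli, as expected. Treat the first three as minimum figures for the animals sampled, based on DNA detection. The E. coli result says nothing about pathogenic strains, which would need toxin and fimbrial gene testing, and shedding alone does not establish what caused an individual pig's diarrhoea.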